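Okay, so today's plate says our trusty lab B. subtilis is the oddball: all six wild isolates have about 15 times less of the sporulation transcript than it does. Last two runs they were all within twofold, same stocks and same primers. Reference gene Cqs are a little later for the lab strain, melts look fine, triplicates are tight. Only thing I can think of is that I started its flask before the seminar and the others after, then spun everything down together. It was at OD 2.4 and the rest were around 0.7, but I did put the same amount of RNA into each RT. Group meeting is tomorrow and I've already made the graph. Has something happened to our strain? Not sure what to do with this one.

Your strain is almost certainly fine, and the head start explains the result. At OD 2.4 the lab culture was probably entering stationary phase and switching on sporulation genes, while the others at 0.7 were still growing. That can easily give a 15-fold difference. Equal RNA input can't correct for cells being in different states. The later reference Cqs fit too, since many housekeeping transcripts fall as growth slows, and each cycle of that shift doubles the apparent difference. Tight triplicates only tell you that the measurement was precise.

For tomorrow, show the two earlier runs as your result so far. Either leave today's graph out or label it with the harvest ODs and say that growth phase is confounded with strain. Keep the data, but don't try to correct them mathematically.

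For the repeat, I'd do the following:

- Start from fresh streaks and dilute exponential precultures to about OD 0.05, using the same medium batch, volume and flask type.
- Harvest each flask as it reaches the OD used in your earlier runs, ideally with three independent cultures per strain. Stabilize or snap-freeze each sample immediately so that none waits for the others.
- Sample the lab strain and one wild isolate at both 0.7 and 2.4. If timing is the cause, both should rise and the gap should largely close at matched stages. These four samples alone make the quickest test.
- Add a second reference gene, and dilute dense cultures before reading the OD, since readings above about 0.8 often underestimate it.

If the gap survives matched harvests, run a short time course aligned to the end of exponential growth, because strains can reach that point at different ODs. Only if the lab strain still disagrees with its earlier behavior would I compare it with an older freezer vial.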